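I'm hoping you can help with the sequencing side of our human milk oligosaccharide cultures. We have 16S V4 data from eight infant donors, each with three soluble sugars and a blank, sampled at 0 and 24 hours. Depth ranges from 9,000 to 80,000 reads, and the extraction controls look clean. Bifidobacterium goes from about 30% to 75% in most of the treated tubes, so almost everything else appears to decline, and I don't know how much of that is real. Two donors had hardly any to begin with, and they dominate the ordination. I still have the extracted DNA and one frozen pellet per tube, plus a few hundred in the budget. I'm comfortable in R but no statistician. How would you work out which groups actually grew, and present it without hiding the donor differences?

I'd spend the money on total bacterial 16S qPCR of your existing DNA. Multiplying each group's proportion by the total estimates its abundance, which percentages alone cannot do. If the total rose 2.8-fold, your shift from 30% to 75% would mean that everything else, taken together, hadn't declined at all.

Run triplicates with a standard curve, keep each donor on one plate, and check a few dilutions for inhibition. Convert to copies per mL of culture using your extraction and elution volumes. Keep the pellets as a fallback: if extraction yields were inconsistent, re-extract with a whole-cell spike-in.

Work at genus level, dropping very rare groups. Your depth is adequate without rarefying for this. Calculate each group's log2 change from 0 to 24 hours, which shows growth, then subtract the same donor's blank change to get the sugar's effect. Treat changes under twofold cautiously, and remember that DNA from dead cells can hide declines.

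Plot one panel per genus, with sugars along the bottom and a coloured line per donor. Report mean effects with confidence intervals, using donors as your eight replicates. Paired t tests on the log changes with Benjamini-Hochberg correction are enough.

Keep the two donors with little Bifidobacterium, mark them, and show summaries with and without them. Whatever grew in their tubes may be your most interesting result.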